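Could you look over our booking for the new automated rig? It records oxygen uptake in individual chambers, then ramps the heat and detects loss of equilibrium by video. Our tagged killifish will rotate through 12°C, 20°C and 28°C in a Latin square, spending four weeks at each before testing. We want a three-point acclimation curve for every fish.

Run everyone upward from 12°C, with constant-temperature controls for drift and retesting. Warm acclimation and testing can leave cold CTmax about 1°C high and metabolism low a month later. Earlier cold appears not to alter warm readings, so rotation spreads the error without cancelling it.

If the square must stay, allow six to eight weeks after downward moves and compare sequences separately at each temperature, with confidence intervals. That duration is untested, and effects at 20°C are uncertain, so check for a plateau using fresh spares with matching histories.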